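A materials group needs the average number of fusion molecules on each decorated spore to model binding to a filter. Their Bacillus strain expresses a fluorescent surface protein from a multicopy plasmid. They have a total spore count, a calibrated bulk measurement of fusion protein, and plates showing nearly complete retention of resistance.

If S spores carry M molecules, essentially all on a labeled fraction p, each decorated spore averages M/(Sp). Retention cannot supply p, because resistance requires neither fusion expression nor assembly. Even above 99% retention, many spores may be dark, so assuming p = 1 understates their neighbors' loading. Select a few hundred spores in brightfield and score against untagged spores to obtain p. For more uniform material, integrate a single chromosomal copy and remeasure. Expect dimmer spores with over 90% labeled, but verify this, since the evidence covers one species' exosporium proteins.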